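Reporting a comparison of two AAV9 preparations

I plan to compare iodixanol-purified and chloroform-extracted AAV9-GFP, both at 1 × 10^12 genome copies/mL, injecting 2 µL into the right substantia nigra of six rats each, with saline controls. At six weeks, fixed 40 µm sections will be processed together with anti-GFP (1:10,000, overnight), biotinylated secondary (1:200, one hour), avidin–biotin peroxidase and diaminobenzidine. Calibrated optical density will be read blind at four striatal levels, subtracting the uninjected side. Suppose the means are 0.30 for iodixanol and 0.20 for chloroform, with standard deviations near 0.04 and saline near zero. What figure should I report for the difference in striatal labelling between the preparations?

The main thing to consider is how optical density relates to GFP. Avidin–biotin peroxidase amplifies the signal, and diaminobenzidine deposition need not be proportional to antigen. However, your sections are processed together, so both groups share the same response curve. Nonlinearity could stretch or compress the gap, but creating or reversing it would require different staining conditions between groups. Densities of 0.20 and 0.30 are also moderate, with no suggestion of a ceiling. This would matter if you claimed a fold change in GFP protein, but you are reporting labelling, which is what you measured.

Subtracting the uninjected side could remove a little real signal from crossed projections. Those form only a few percent of the nigrostriatal pathway and should affect both groups proportionally, far too little to explain this gap.

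Report that striatal GFP labelling was 0.10 optical density units higher with the iodixanol preparation (0.30 versus 0.20, standard deviations about 0.04, six rats each), or 50% higher than with the chloroform preparation. The standard error of the difference is about 0.023, giving a 95% confidence interval of roughly 0.05 to 0.15. Describe it as background-subtracted GFP immunoreactivity at matched genome dose.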